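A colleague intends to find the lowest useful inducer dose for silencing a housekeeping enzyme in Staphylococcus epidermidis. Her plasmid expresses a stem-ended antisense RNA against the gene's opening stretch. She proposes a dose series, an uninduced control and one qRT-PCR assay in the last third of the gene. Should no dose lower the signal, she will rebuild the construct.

She risks rebuilding something that works. Such constructs can all but extinguish signal at their binding site and leave distant amplicons nearly untouched. Her principal assay should have one primer within the antisense target and one past its edge, which keeps antisense and plasmid from amplifying exponentially.

Agreement between labs is patchy, so she should test both locations herself, also combining induced and uninduced RNA equally before reverse transcription. A reading much lower than their linear average exposes interference. She should choose the dose with the edge-spanning assay, switching to enzyme activity if there is interference or neither location responds.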